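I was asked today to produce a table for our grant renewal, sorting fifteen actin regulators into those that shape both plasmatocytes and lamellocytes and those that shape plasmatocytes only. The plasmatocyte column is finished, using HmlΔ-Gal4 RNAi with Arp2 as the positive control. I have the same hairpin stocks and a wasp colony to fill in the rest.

Every "plasmatocytes only" entry will rest on a negative, so I need real depletion. HmlΔ-Gal4 is off in lamellocytes, and atilla-Gal4 starts late. I'll take Tep4-Gal4, which I think of as a progenitor line but which outshines atilla-Gal4 in lamellocytes themselves. Depletion is documented just for Frl and WAVE, so I'll stain my targets, looking for dim lamellocytes next to bright plasmatocytes. Unverified negatives get marked unresolved. My control must change too, because lamellocytes keep their shape without Arp2/3 or WAVE. I'll use frl, Rac2 or Cdc42 RNAi and expect star-shaped cells.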